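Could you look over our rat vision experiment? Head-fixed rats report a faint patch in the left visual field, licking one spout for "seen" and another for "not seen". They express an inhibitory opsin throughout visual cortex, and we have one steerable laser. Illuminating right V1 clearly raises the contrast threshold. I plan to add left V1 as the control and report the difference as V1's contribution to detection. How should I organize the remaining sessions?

The most important change is to add trials that silence both sides at once. Left V1 may not be a neutral control. One-sided silencing can favor "no" when contralateral to the stimulus and "yes" when ipsilateral, so your subtraction could count bias twice. Even a comparison with laser-off trials would count it once. Bilateral silencing can cancel it and leave a much smaller deficit.

1. Map the patch's representation in right V1 and the matching site on the left.

2. Interleave right, left and bilateral silencing. A sensible but untested split is 12% each, plus 10% with light off the brain and 54% without laser. Present every contrast, including zero, in every condition, and sample densely near threshold.

3. Keep the light per site equal. Alternate the beam rapidly between two spots, blanking it in transit, and place the second spot off the brain on unilateral trials. Record to confirm comparable suppression, since incomplete silencing can spare performance.

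4. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × contrast))) per condition. Threshold, −b0/b1, mixes bias (b0) with sensitivity (b1), so report them separately. Add false alarms and d′ = z(hit rate) − z(false-alarm rate) at each contrast. Use pilot variability between rats to plan for a small bilateral effect.

5. Compare each condition with laser-off. Sensory loss predicts little effect on the left and a bilateral deficit at least as large as the right-sided one. Imbalance predicts opposite shifts in b0 and false alarms that cancel bilaterally. You may find both. If bias cancels, take the remaining bilateral sensitivity loss as V1's contribution.

6. Swap the spouts in some rats. A decision bias follows the answer's meaning, whereas a motor bias follows lick direction.

The evidence is limited and comes from mouse whisker detection, and other labs' results are mixed, so treat step 5 as a real test in your rats.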